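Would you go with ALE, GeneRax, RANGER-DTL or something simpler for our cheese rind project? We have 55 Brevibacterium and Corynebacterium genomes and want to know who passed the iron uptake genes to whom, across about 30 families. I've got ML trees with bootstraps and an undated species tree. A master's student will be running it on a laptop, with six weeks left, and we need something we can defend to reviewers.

I'd use ALE, specifically ALEml_undated. It accepts your undated species tree, estimates event rates and accounts for gene tree uncertainty, which reviewers will ask about. Thirty families are manageable on a laptop, and Docker eases installation.

- Root the species tree between the two genera and check that gene names map to its tips.
- Run ALEobserve on each family's individual bootstrap trees. If you only saved support values, rerun IQ-TREE with -B 1000 --wbtl.
- Sample 100 reconciliations per family and report transfer frequencies. I'd tabulate those above 0.5 and emphasise those above 0.8, comparing each with the reverse direction.
- Root the ML trees by minimal ancestor deviation (MAD) too, and flag directions that change with the root. Heavy transfer pushes parsimony roots towards the tips, and ALE may not be immune.
- Run about 20 core families as a background comparison.

GeneRax is better if you want a single corrected tree per family from the alignments. RANGER-DTL is a good fallback if ALE isn't running within a week. Give it the MAD-rooted trees, using costs of 2, 3 and 1 for duplication, transfer and loss to infer events, then varying the transfer cost. Let it choose roots only below roughly 0.05 transfers per leaf, with transfer at 5 for that step. Simple tree comparison can show transfer but rarely settles direction.

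The main weakness is unsampled donors, so search for close homologues in other rind genera, especially Glutamicibacter, and describe donors as closest sampled lineages. Check flanking DNA too, since near-identical islands shared across genera are your strongest evidence, and neighbouring genes may represent one transfer.

Allow one week for a pilot, two for runs and checks, and three for writing.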